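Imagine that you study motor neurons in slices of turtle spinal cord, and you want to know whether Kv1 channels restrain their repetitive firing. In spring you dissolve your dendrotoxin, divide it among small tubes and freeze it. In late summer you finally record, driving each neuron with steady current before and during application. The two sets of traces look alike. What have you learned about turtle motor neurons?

So far, you have learned very little. Perhaps the channels hardly matter, but a toxin that had faded in the freezer would give you those same traces, however many neurons you recorded. With dendrotoxin, that may happen within weeks, even if you followed the supplier's directions. We use four weeks as a working limit, although the evidence is slim and older stock may be fine.

So ask a cell whose answer you already know. Send that batch through the same tubing onto large neurons of the rodent cerebellar nuclei, and see whether threshold drops. If it does, your summer recordings gain support. If it does not, begin again with fresh toxin and verify that too.

Now, how large a drop are you looking for? It may be only 1.5 to 4 mV. Block can also depolarize the cell, inactivating sodium channels and pushing threshold back up. You therefore silence fast synapses, adjust the current until interspike voltage matches control, and average at least fifty aligned spikes per condition. Only active toxin and suitably narrow confidence intervals make a negative answer convincing.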